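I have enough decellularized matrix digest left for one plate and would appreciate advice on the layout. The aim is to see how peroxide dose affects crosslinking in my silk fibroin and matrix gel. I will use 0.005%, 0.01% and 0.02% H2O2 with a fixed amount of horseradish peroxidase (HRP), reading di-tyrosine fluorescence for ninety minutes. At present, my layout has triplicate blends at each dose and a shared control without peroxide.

Spend some of that digest on matrix-only wells containing HRP and each peroxide dose. Matrix background can sink during the first ten minutes or so of the reaction, and it sinks further as peroxide increases. The error therefore tracks the very variable you are testing, and neither your shared control nor a starting baseline captures it.

Include silk alone at each dose, and matrix without HRP for drift. Read before dosing, straight afterward, and at least every five minutes. Zero silk and blends on the pre-peroxide reading, or the next one if dilution matters.

For each dose, find when the mean matrix-only trace is lowest. Measure this yourself, because the ten-minute figure rests on little evidence. Zero those wells there, keep only the later rise, and tabulate the initial drop separately.

Plot each blend against silk plus that rise. They may differ, because silk could reduce the loss or crosslink with the matrix. Finally, add each dose's drop to its blend plateau. If that changes which dose looks best, fluorescence has not settled the choice.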